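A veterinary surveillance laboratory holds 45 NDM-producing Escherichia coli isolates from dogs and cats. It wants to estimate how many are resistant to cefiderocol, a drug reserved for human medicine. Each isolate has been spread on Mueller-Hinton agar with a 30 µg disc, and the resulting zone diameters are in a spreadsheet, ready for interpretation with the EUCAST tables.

Confirm every resistant or uncertain zone by iron-depleted broth microdilution before counting it. This follows from how a zone forms.

Cefiderocol enters bacteria through iron transporters, so the diameter reflects the agar's available iron and the disc, as well as the organism. NDM producers often have minimum inhibitory concentrations (MICs) near the breakpoint, where modest shifts change the category. If the materials shrink zones systematically, susceptible isolates can land below the area of technical uncertainty (ATU). Retesting only within that band then leaves them misclassified.

Hence the iron must be controlled. Inoculate iron-depleted, cation-adjusted Mueller-Hinton broth at 5 × 10⁵ CFU/mL, and incubate in air at 35 ± 1°C for 18 ± 2 hours. Read the first well with a button below 1 mm or faint haze. Unless current breakpoints differ, MICs above 2 mg/L are resistant.

The resistant fraction is then MIC-confirmed resistant isolates divided by 45, with susceptible zones outside the ATU accepted.

This explanation is likely rather than proven, and the evidence mainly concerns human Klebsiella. Check it by comparing both tests above, within and below the ATU.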